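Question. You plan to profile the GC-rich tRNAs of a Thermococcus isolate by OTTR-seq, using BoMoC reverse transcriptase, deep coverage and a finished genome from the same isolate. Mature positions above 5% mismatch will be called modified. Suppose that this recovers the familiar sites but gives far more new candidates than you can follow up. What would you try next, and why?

Model answer. Genetic differences from the reference would be the usual suspect, but the genome comes from this very isolate.

The weakness is that anything failing to match is treated as new, with no estimate of how often ordinary material fails to match. When ordinary cases greatly outnumber exceptional ones, their errors can dominate the count. Microscopists face this when comparing daily images of developing cortex. A presynaptic spot that has simply shifted is recorded as one loss and one gain, so turnover is overstated.

Here an unmodified base that is often miscopied is the shifted spot. It is a particular property of these libraries that G and C have the higher background, frequently above 5%. Because they are also the commonest bases, many of the new candidates are likely to be false, and pursuing them would waste the follow-up effort.

I would next plot rates on a log scale for each reference base, looking for scattered G/C calls just over the line. Adding a significance test would not be enough, even a base-specific one, since noisy sites become significant at depth. I would require both adjusted p < 0.05 against the base's 75th-percentile rate and a rate above 10% for G/C or 5% for A/U. Strong known signals such as m¹G37 should survive. I would pursue this high-confidence set first, retaining the weaker significant sites as moderate-confidence candidates.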